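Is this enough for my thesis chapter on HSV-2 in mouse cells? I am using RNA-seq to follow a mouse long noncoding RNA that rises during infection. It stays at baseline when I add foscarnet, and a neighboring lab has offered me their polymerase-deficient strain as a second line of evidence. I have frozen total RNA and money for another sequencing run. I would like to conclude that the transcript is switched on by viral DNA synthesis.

The standard move is to back up the drug with a polymerase mutant, but the two share a weakness. Each deprives the virus of new templates and so lowers its overall RNA output. Your transcript could fall silent under both simply because it needs plenty of viral expression.

Ask also for an existing ICP4-deficient strain and its parent. In HSV-1, such mutants cannot replicate yet make abundant immediate-early RNA. Verify that yours behaves this way in mouse cells.

Run it with mock, wild type, foscarnet and the polymerase mutant, measuring genomes by qPCR. Spike equal masses of total RNA before removing rRNA, having checked that rRNA is stable. Report viral reads per million spike-in reads, since uneven host shutoff distorts library-size scaling.

Induction without genome amplification, confirmed by RT-qPCR, rules out a strict requirement. It would not prove that RNA quantity is the trigger, an idea with only correlational support. If all the nonreplicating infections fail, you may be right, but the ambiguity remains unless one produces as much viral RNA as an inducing infection.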